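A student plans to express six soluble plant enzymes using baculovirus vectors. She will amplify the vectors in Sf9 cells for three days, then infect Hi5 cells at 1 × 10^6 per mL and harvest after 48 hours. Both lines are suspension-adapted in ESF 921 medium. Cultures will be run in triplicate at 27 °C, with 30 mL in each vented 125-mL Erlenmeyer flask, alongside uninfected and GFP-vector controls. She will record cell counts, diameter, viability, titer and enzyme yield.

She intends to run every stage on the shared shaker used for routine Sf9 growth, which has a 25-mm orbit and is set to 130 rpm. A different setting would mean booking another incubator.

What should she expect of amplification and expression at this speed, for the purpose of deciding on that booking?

A shaker has to keep cells suspended and supply oxygen without damaging them. How well it does so depends on speed, orbit, flask size and fill together. Here, 30 mL occupies about a quarter of a vented flask, and 130 rpm on a 25-mm orbit sweeps it around the wall with plenty of surface for gas exchange. Routine Sf9 growth shows that the setting suits healthy cells, so the question is whether infection or the change to Hi5 asks more of it.

Infected Sf9 cells typically consume more oxygen for a time, which might suggest shaking faster. However, they also stop dividing, which limits total demand. At a low multiplicity of infection they may double once or twice before the virus reaches them all, but from ordinary seeding densities that should leave them within the range of routine culture.

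Infected cells also swell and become fragile, which might suggest shaking more slowly. Yet much of the mechanical damage in cell culture comes from bursting bubbles, and a smoothly swirling flask makes few. Some loss of viability by the third day is expected from the virus itself and would not indicate a wrong speed.

Hi5 cells are larger, generally need more oxygen per cell and clump more readily. Heavy clumping would be a concern in cells newly taken from adherent culture, but hers are already adapted to suspension in this medium. Infection at one million per mL and harvest at 48 hours should keep their oxygen demand modest. The uninfected controls will probably become the densest cultures, so any late slowing there would not imply that the infected flasks were short of oxygen.

The six enzymes may give very different yields, but all will share the same mixing. A poor yield beside good GFP expression would point toward the construct, its virus stock or protein folding.

She can expect normal amplification and expression with good confidence. She should run every stage on the shared shaker at 130 rpm and leave the other incubator unbooked.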